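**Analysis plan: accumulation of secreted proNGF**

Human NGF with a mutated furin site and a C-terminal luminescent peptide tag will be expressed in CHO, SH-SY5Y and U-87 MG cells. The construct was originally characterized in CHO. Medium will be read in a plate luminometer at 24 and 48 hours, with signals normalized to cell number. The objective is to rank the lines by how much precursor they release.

The tag sits on the mature domain, so cleaved protein will also give light. Resistance in CHO may not transfer to hosts with other proteases, just as GDF15 R193A resists processing in SW480 but yields mature-sized protein in Caco-2. That single example cannot predict NGF's behavior.

We will therefore map candidate sites, two arginines separated by two residues, throughout proNGF. For every line, we will immunoblot medium from vector, wild-type and mutant cultures and compare mature/(mature + precursor). Luminescence will count as precursor only where mature protein is negligible. Other lines will require a revised construct.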